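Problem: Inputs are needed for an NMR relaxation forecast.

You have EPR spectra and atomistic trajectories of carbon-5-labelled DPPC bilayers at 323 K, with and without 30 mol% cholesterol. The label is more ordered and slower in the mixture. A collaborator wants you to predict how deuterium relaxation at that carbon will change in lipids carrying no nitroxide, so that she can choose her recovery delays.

A hasty forecast would double the host's correlation time along with the probe's, or shorten it using a fixed-diffusion cone. Expect instead greater order with little change in the segment's time.

Fix: At each composition, calculate the P2 autocorrelation of the normal to the host's H–C–H plane. Fit two exponentials above a free plateau, S², and take their amplitude-weighted mean time. For the NMR rates, repeat this with individual C–H bonds, which govern deuterium relaxation and can speed up somewhat. Other labs report mixed results, so check the forecast with a pilot measurement.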